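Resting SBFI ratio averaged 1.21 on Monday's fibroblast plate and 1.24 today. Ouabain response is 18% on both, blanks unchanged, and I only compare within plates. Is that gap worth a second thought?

No. A shift from 1.21 to 1.24 is about 2.5%, which is ordinary day-to-day variation for SBFI. Small differences in dye loading, temperature or cell density can easily move the resting ratio that much.

Your blanks are steady and the ouabain response is identical, so the assay is behaving consistently. Since you only compare within plates, the offset doesn't enter your results anyway. Carry on as you are.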